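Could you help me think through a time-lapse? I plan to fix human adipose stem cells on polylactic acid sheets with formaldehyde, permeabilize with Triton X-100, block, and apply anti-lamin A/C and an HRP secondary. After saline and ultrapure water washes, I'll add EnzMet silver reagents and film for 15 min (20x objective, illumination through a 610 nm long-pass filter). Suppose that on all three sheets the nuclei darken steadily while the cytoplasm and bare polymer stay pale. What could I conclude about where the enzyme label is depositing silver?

Your antibodies should place HRP at the nuclear lamina, where it reduces silver ions to insoluble metal close to the enzyme. Those deposits can then grow, so steady nuclear darkening is what the chemistry predicts.

I did consider whether the filming light could reduce silver by itself. However, silver salts respond mainly to ultraviolet and blue light, which your filter removes, and the water washes clear chloride that could form light-sensitive silver chloride. To explain your film, red light would have to produce substantial silver selectively in nuclei while sparing equally illuminated cytoplasm and polymer. That is very unlikely.

Antibody-independent deposition by the cells is another possibility. These cells have little endogenous peroxidase activity, though, and it would mainly give cytoplasmic staining. Nuclei can bind silver under some staining conditions, but a short enzyme-driven development is unlikely to darken them strongly that way. A sheet without primary antibody would confirm antibody dependence, although nothing in your pattern suggests trouble.

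You could reasonably conclude that the enzyme label deposits silver selectively at the nuclei, as expected for lamin A/C, and that it accumulates over the 15 minutes with little visible background on cytoplasm or polylactic acid. At 20x you are looking through the upper and lower surfaces of flattened nuclei, so lamina labelling can darken the whole nuclear outline. Describe it as nuclear deposition, since the film will not separate the lamina from the nuclear interior.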